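A ratio misleads whenever its denominator moves in a way you haven't allowed for.

Immunologists meet this when they measure a protein fragment displayed on a cell's MHC molecules. Rapidly destroying the parent protein can increase both the fragment and the MHC variant carrying it, probably because fragments are in short supply. Divide one by the other, and part of the increase vanishes.

In RNA sequencing, we scale each sample as though every gene's count followed total reads. Many don't, so the scaled values still track sequencing depth, and unrelated genes can seem to work together. In both cases, the correction writes part of the result.

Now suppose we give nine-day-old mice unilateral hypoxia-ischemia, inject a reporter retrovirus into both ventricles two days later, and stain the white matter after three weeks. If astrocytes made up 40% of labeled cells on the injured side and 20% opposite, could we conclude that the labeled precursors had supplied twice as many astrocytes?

Our denominator, like total MHC, has been through the treatment, and if it falls, a share can grow with no extra cells. In rats injected at this interval, the injured side has fewer labeled cells. Probably the insult kills the dividing progenitors that retrovirus infects, even while the rare, resistant stem cells expand. In mice we should suspect this and check.

Unlike the sequencing problem, ours needs only counting. Determine R, the injured labeled total over the contralateral total, at 48 hours and again in white matter at the endpoint. Multiply the twofold change in share by that endpoint R. At 0.5, astrocyte numbers are equal. Report counts beside percentages, and claim more labeled astrocytes only if R clearly exceeds one half.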